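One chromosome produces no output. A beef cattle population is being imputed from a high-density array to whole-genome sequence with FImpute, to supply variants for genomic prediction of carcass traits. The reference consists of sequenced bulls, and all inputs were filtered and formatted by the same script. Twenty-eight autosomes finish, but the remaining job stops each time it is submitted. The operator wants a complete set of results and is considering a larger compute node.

Check the chromosome's marker layout before adding memory. A likely cause is a block of a few megabases with an excess of sequence variants and a shortage of array markers. Standard filters do not remove it, and it can bring down the entire job.

To locate it without trial and error, split the map into 1-Mb bins, count each type of site, and compare the counts with the chromosome's medians. There is no established cutoff, so choose the most extreme marker-poor, variant-rich block. Take it out of the bull genotypes, the target genotypes and the map, renumber the indices, and resubmit. Density alone does not prove the cause, and the rerun is the test. Record the interval as untested if it stays out.

Apply the same count to the chromosomes that finished, since similar blocks can yield poor genotypes without any error message. Label them, and measure accuracy per bin by five-fold cross-validation, using sequenced bulls of the target breed masked to the array and withheld from the reference. Treat correlations under about 0.7 as unreliable.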